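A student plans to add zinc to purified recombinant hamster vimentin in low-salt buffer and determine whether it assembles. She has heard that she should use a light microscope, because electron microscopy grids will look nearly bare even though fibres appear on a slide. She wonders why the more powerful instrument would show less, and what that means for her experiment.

**What will each preparation show?**

Fixed, negatively stained grids show a little irregular material. On glass, the same protein forms long, thick fibres with zinc. It also associates reversibly in solution, so bare grids do not establish poor assembly.

**Why do the grid and the slide disagree?**

The cause is unsettled. Fibres may stick poorly to the grid or come off during blotting and washing. Alternatively, the solution may hold irregular aggregates that glass, mixing or coverslip shear draws into fibres. Filaments and aggregates both sediment, so pelleting detects association under either explanation, without reporting shape.

**How should she test for assembly?**

She should mix 5 µL of 10 µM vimentin with 5 µL of 5 mM ZnCl2 on a slide, cover it and image it unwashed by differential interference contrast after 15 minutes at room temperature. Separately, she should incubate protein with 500 µM ZnCl2 for an hour and centrifuge at 100,000 g for 30 minutes at 4 °C. She should then base her answer on the slide images and the division of protein between pellet and supernatant.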